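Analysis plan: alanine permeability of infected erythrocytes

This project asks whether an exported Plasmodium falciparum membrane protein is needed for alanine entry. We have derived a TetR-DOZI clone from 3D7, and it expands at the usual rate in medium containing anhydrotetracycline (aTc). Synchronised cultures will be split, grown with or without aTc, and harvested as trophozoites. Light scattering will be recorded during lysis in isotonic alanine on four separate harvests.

Every run will include stage-matched, unmodified 3D7 under both treatments. A clone can grow normally on aTc while its transport is already impaired, and a within-clone ratio would cancel that impairment.

Permeability, P, will be the reciprocal of the lysis half-time. We will estimate B = P(clone, +aTc)/P(3D7, +aTc) first, followed by W = P(clone, −aTc)/P(clone, +aTc). Their product estimates remaining normal activity if aTc does not affect 3D7. All three will carry confidence intervals. Low B with W near one will be reported as impairment in both arms, leaving the protein requirement unresolved.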